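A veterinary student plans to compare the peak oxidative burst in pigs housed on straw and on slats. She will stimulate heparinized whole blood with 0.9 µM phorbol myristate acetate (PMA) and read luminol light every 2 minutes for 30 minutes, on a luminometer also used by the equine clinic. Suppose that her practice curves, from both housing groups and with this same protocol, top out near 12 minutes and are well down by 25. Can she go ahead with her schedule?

Question 1. What would a hasty verdict get wrong here?

It would reject the 30-minute run just because short runs can miss a late peak. That problem arises when recording ends while the light is still increasing. It is known in whole blood from equine patients, mostly warmbloods with gastric ulcers, which peaks at around 50–60 minutes with this PMA dose. Whether that delay belongs to the horse or to the assay conditions is unsettled. Stopping early in such a case understates both peak height and total output, and can make a slow sample seem feeble. It does not follow that every blood sample needs an hour and a half.

Question 2. Which fact settles the matter for this student?

Her own curves already rise, peak and fall inside the planned half hour. They come from the species she will study, under the protocol she will use, and from both groups she will compare. The last point matters because a run that suited only the straw group could shortchange a slower group on slats. Her timing also agrees with the 10–15 minutes reported for pigs, but her own curves are the stronger reason. Another hour of readings would occupy the instrument without changing the peaks she measures.

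Question 3. How should she carry out the comparison?

She should proceed in the ordinary way. She prepares a stimulated tube and a buffer control for each pig, keeping the dose, temperature and handling the same as in her practice runs. She reads both every 2 minutes for 30 minutes and subtracts the control at each time. She then takes the highest corrected value, glancing at the plot to see that it is followed by a fall. Finally, she compares those values between housing groups, with one value per pig. Her schedule is sound, and she should keep the 30-minute run.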